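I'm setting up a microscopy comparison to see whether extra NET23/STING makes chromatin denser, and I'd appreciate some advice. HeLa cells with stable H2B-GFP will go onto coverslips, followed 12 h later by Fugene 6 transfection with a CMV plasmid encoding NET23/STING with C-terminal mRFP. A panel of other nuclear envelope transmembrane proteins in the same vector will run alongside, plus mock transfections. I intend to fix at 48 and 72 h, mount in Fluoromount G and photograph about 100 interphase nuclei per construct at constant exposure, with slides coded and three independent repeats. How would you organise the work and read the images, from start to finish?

H2B-GFP brightness reports the amount of tagged histone in each imaged volume. Compaction redistributes that signal into bright patches and dark gaps, whereas differences in reporter expression scale the whole nucleus. Texture normalised to each nucleus's mean is therefore the useful measure. If NET23 had no effect, its texture would resemble that of panel proteins expressed at similar levels.

The mRFP tag could alter behaviour, but it is monomeric and shared across the panel, so a general tag effect would appear with other constructs too. A false positive would require a new activity peculiar to this fusion, which is unlikely if it localises normally to the envelope and endoplasmic reticulum. Retagging can wait for follow-up.

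Dying cells also condense their chromatin, and strong STING expression can promote death. Pyknotic or fragmented nuclei could distort an average, but they are recognisable and can be counted separately. Subtler early apoptosis becomes an unlikely explanation if the shift extends across well-spread, moderately expressing cells that lack cleaved caspase-3.

The comparison can go ahead as designed. Seed sparsely enough to avoid confluence at 72 hours, fix all coverslips identically in formaldehyde, include a far-red caspase stain if available, and let the mountant set equally. Choose an exposure that leaves bright chromatin unsaturated. On coded slides, select transfected cells in the red channel before viewing GFP, using mocks to set the threshold, then photograph the nuclear midplane. Tally mitotic and apoptotic cells separately. For the remainder, subtract background and record nuclear area, GFP coefficient of variation, bright cluster size and red intensity. Compare constructs over matched red intensities at each time, treating each repeat as the unit. Consistently coarser chromatin in intact NET23 cells than in mocks, untransfected neighbours and most of the panel would support increased compaction.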